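Testing bacterial mutants can reveal which genes let indole protect against an antibiotic. Yet a mutant that fails at the parent strain's indole dose may be protected at another, perhaps because indole both defends and stresses cells. Whenever a change shifts a system's working range, the original test setting can disguise what remains possible.

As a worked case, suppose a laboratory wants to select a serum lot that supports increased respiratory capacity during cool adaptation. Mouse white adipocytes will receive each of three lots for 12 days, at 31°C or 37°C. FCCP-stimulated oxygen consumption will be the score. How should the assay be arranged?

Each score compares changed cells with a reference, so using only the reference's conditions risks a false negative. Cooled cells correspond to the mutant, and a 37°C assay to the parental dose. Good serum could be rejected.

Cool-adapted adipocytes can lose their visible advantage in maximal respiration at 37°C while showing it at 31°C, for reasons not established. Their roughly 2.5-fold basal rise persists at both, so equal warm maxima misleadingly suggest spent reserve and no added capacity.

For every lot, assay both cultures at both temperatures. Titrate FCCP, starting at 1 µM, subtract rotenone/antimycin-resistant respiration and normalize to DNA. Reject no lot for a tie at 37°C until its two cultures have been compared at 31°C.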